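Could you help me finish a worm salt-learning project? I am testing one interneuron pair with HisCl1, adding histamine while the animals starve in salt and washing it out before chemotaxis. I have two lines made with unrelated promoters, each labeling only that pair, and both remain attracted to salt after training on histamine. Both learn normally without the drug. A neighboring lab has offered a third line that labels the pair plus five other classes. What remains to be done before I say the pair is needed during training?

Two independent, restricted drivers already give you the defect. Narrow lines become misleading when they leave learning intact, since other neurons may be compensating for the silenced cell. That is when you would take a broad line and knock the channel down in your candidate to see whether learning returns. You have no negative result to explain, so proceed with your own two lines.

1. Repeat salt and mock conditioning, each with and without 10 mM histamine, on separate days. Include nontransgenic worms.
2. Wash three times and use histamine-free assay plates, so the pair can function during testing.
3. For each strain, test the conditioning-by-histamine interaction by two-way ANOVA, counting plates as replicates.
4. Confirm that histamine alone leaves salt attraction and movement normal, and that nontransgenic animals learn on the drug.
5. Document expression across animals to show that the pair is the only site the drivers share.

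If these controls hold, report that the pair's activity is required during training in this assay. The offered strain is unnecessary for that claim.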